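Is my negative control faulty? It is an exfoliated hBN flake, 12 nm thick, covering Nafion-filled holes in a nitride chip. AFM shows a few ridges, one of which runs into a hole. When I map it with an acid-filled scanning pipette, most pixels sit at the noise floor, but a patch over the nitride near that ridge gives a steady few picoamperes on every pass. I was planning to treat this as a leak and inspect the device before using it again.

Yes, treat it as leakage or damage. A wrinkle leading to a hole can give real current over the support, but only if protons can first cross the crystal, as they do in monolayer hBN. Transport is already undetectable at about four layers, and your flake has dozens, so an intact ridge cannot explain the signal. Inspect the patch for cracks or an exposed flake edge, check for droplet spreading and stray Nafion, and test the electrical insulation. Replace the control if you cannot get it to read at the noise floor throughout.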